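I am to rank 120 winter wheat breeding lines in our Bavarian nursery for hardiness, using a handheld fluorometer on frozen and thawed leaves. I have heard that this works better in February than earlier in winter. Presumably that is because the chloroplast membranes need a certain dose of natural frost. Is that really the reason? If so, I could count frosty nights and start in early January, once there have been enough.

Starting once the plants have had a good spell of frost is the usual approach, but December and January rankings mostly predict survival poorly even then. The February improvement is dependable here, while my explanation is only a hypothesis. Gradual membrane acclimation would fit, but so would a test freeze that damages early leaves too lightly to tell lines apart. I cannot turn that into a rule about counting nights. I will sample all 120 lines in mid to late February, expecting correlations with survival of around 0.4 to 0.8.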